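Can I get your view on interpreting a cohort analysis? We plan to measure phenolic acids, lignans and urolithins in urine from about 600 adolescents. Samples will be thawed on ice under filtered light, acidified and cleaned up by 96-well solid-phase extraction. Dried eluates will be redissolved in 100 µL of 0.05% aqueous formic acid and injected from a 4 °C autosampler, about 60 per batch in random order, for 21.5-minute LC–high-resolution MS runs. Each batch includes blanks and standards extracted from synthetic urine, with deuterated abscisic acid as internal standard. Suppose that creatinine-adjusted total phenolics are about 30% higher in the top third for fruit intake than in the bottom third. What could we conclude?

You could conclude that higher fruit intake is associated with greater urinary excretion of these phenolics in your adolescents, about 30% more per unit of creatinine in the top third than in the bottom third. That is biologically sensible, because fruit supplies phenolic acids and the precursors of urolithins and lignans.

Sixty runs of 21.5 minutes leave the last extract waiting roughly 22 hours, so I considered whether oxidation in the queue could matter. However, phenolics oxidize most readily in warm, neutral or alkaline conditions, and yours will be acidic and at 4 °C, so losses should be small. Random injection order also spreads any loss across the intake groups. It would add a little scatter, but would not create a 30% difference between groups of about 200.

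Report the ratio of geometric means with its confidence interval, adjusted as usual for age, sex, body size, energy intake and batch. As with any observational comparison, word it as an association, which here supports urinary phenolics as a group-level marker of fruit intake.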